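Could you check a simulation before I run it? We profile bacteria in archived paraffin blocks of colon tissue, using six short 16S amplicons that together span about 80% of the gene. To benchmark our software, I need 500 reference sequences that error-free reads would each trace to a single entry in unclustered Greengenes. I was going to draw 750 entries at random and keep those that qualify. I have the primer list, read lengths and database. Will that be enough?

Expect only about 300 from that draw. Even with perfect reads, a panel like yours uniquely identifies roughly 40% of unclustered Greengenes, compared with about a fifth for V4. The database is crowded with near-identical sequences, and a single neighbour that differs only outside your reads makes an entry non-unique.

Since you have the files, count the rate before drawing.

1. Fix your database rules. The 40% guide assumes distinct sequences, with entries carrying up to three ambiguous bases expanded and those with more discarded.
2. Run in silico PCR on every entry, allowing about two mismatches per primer. Remove the primers and keep only the bases your reads reach.
3. Group entries that agree in all six regions, treating failure to amplify as its own state.
4. Calculate p, the fraction of entries that amplify and have a group to themselves. Repeating this as you add regions shows what each contributes.
5. Draw the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 500, which gives a 99% chance of reaching your target. That is about 1,390 at p = 0.39, or 1,555 at a cautious 0.35.
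6. Judge each drawn entry against the whole database, since its neighbours will usually be outside your sample. Confirm that the yield is near Np.

The formula covers sampling luck only. The 40% guide rests on one panel and one database, so use your own count once you have it. Shorter reads or retained duplicates will lower the rate.

When you profile the blocks, assign reads to regions by primer, fit one abundance vector across all regions by maximum likelihood, and report indistinguishable sequences together. Check precision and recall on a mock community, plus each organism's ambiguity, exp(−Σ q ln q), where q is the normalised frequency of each candidate sequence. Extra regions can shrink ambiguity greatly while still leaving several candidates.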